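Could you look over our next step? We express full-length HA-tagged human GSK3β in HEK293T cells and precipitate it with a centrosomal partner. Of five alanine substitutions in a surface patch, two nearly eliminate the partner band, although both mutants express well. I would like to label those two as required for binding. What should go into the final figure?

First test whether those substitutions switch GSK3β off. They could raise inhibitory S9 phosphorylation and lose binding indirectly, however well they express. Put all five on an S9A background, giving twelve constructs with the singles, wild type and S9A alone. Precipitate them together, blot for HA, partner and phospho-S9, and normalise to precipitated HA. Compare singles with wild type and doubles with S9A. If phospho-S9 rises and S9A restores binding, the residue is dispensable and probably acts through regulation. Reserve "required" for mutants that fold properly yet fail on both backgrounds.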